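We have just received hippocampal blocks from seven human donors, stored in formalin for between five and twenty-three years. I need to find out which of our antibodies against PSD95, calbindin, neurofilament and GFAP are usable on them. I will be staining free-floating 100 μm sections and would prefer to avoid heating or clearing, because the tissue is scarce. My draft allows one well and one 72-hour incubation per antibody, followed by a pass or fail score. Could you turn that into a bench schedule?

Set aside about eleven days and give each antibody three wells. With such old tissue, a usable antibody can look faint or superficial after one incubation, so your draft risks false failures. Further rounds of fresh primary often bring it up without either treatment you want to avoid.

On day 1, assign adjacent sections to one, two or three rounds. Include the twenty-three-year donor and matching wells without primary. Irradiate everything in PBS with ultraviolet light for 18–24 hours, using a hood or a 30-watt lamp, to cut the tissue's own fluorescence.

On day 2, permeabilize in 0.3% Triton X-100 for half an hour. Block for two hours in the same solution plus 2% horse serum. Add primary at 1:200–1:250 in that blocker and put the plate on a shaker at 4 °C.

On day 5, finish the first set and replace the liquid in the others with primary diluted that day. Make sure this exchange happens, because the rescue is built around it. On day 8, finish the second set and renew the third. On day 11, finish the third, which is the likeliest schedule for 100 μm. Two rounds would be the starting point at 50 μm.

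To finish a set, wash it and incubate in secondary for two hours at room temperature, then for two more in fresh secondary. Wash and mount.

Acquire all stacks at the same settings and plot background-subtracted brightness from top to bottom. Two bright faces around a dim center suggest that antibody has not got through. Progressive dimming with distance from the lens suggests an optical cause. Pass each antibody at the lowest round count giving even, anatomically correct staining, and seek another against that target if all three fail.

Experience at 100 μm is limited and largely qualitative, so let your own profiles decide. Anything thicker is untested.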